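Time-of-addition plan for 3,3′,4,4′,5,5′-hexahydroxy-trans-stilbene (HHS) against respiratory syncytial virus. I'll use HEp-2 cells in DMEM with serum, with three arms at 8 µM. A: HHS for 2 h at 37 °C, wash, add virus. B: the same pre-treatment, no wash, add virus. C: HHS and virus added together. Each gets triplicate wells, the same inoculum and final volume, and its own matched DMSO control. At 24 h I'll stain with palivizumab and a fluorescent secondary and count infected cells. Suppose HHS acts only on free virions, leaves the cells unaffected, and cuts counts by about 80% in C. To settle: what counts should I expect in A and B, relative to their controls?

Time-of-addition designs were developed around drugs that remain intact in culture medium for hours. They assume that a compound left in the well is still there when the virus arrives. On that assumption, washing would abolish inhibition in A, while B would match C at about 20% of control.

HHS is unlikely to have that stability. Each ring carries three adjacent hydroxyls, and such pyrogallol groups autoxidise quickly at pH 7.4 and 37 °C, helped by the iron in DMEM and by conjugation across the stilbene. A rough half-life is minutes to a few tens of minutes. Serum may slow oxidation somewhat, but its proteins also capture the resulting quinones. In C, virions meet fresh compound, whereas in B they meet whatever survives two hours.

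The loss needed to matter is modest. With a simple one-site dose response, 80% inhibition at 8 µM implies half-maximal inhibition near 2 µM. A 30-minute half-life would leave 0.5 µM, giving about 20% inhibition, and a 15-minute half-life would leave essentially none. For B to resemble C, the half-life would have to be several hours, or the oxidation products would have to be equally active. Short-lived quinones could contribute to inactivation in C, but they are unlikely to persist for two hours in serum, and the small amount of peroxide formed should be cleared by the cells and medium.

A should therefore give about 100% of its control, and B should also be close to its control, roughly 70 to 100%, well above the 20% in C. The exact value in B depends on the decay rate, and weak inhibition there would not argue against action on virions. A useful extra arm is HHS incubated for 2 h in cell-free medium before meeting virus and cells, which should lose activity similarly. Adding fresh HHS with the virus in B should restore roughly 80% inhibition.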